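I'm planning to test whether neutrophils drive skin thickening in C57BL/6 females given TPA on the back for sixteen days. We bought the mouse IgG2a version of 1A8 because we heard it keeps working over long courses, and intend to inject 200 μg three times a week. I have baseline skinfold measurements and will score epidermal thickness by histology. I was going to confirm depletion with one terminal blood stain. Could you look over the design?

Count monocytes alongside neutrophils throughout, and budget for a second regimen in case they go up. Your antibody can eliminate neutrophils while causing monocytosis in blood and inflamed skin. Those extra cells could conceal a real effect or produce one, and a terminal neutrophil stain would reveal neither problem.

1. Pair every depleting antibody with its own TPA-treated, isotype-matched group, since inflammation itself shifts counts.

2. Take small blood samples before starting, 24 hours after each injection and immediately before the next, staying within your approved volumes. Harvest a fixed area of skin on day sixteen.

3. Leave Ly6G out of the gating, because your injections will block it. Start from live CD45+ CD11b+ events. Neutrophils are Ly6C-intermediate and Siglec-F-negative, and also CD115-negative in blood. Monocytes are CD115-positive in blood and Ly6C-high in skin.

4. Add counting beads and report cells per microliter and per skin area, followed by depleted/control ratios with confidence intervals. Avoid percentages: removing half the leukocytes doubles every other share.

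5. Accept the regimen if neutrophils stay down and monocytes move materially in neither direction at either site, judged against control variation. A wide interval does not demonstrate stability.

6. If monocytes climb, rerun with rat 1A8 and count everything again before interpreting thickness. It can deplete poorly in your strain over a course this long, and unchanged monocytes are not guaranteed. Should it fail, use genetic neutropenia with identical checks.

Matching effects under both regimens support a neutrophil contribution. Two null results argue against one if skin neutrophils fell substantially both times. An effect confined to the murinized antibody could mean deeper depletion or monocytosis, while one confined to rat antibody suggests monocyte compensation.

The evidence here is slim. The usual size of the rise, its cause and its influence on thickening are unsettled, so let your own counts decide whether the second cohort is needed.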